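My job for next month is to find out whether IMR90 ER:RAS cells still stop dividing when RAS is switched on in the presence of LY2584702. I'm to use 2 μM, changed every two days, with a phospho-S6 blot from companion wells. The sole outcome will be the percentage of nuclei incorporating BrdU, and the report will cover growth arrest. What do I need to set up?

I should run the ordinary drug-versus-vehicle comparison, using phospho-S6 to confirm that the compound is active.

I would need more if I were drawing conclusions about inflammation. In this model, LY2584702 suppresses phospho-S6 but has only a weak effect on IL1A and IL1B mRNA, so a cytokine project calls for measuring those transcripts first beside combined S6K1/2 knockdown. My outcome, though, is BrdU incorporation, and I'm counting it directly. I am asking the blot only whether the drug is acting, and it answers that well.

These are my steps.

1. I'll seed cells of the same passage into four conditions, with and without 4-hydroxytamoxifen to induce RAS, each with vehicle or drug. I'll keep the uninduced cells sparse enough that crowding doesn't arrest them.
2. I'll match solvent concentrations and change all media together every two days.
3. At our usual time point for established arrest, I'll give every condition the same BrdU pulse and lyse the companion wells for phospho-S6 and total S6.
4. I'll fix the cells, denature the DNA, stain for BrdU and counterstain the nuclei. I'll score coded images with one threshold.
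5. I'll check that uninduced cells proliferate, that induced vehicle cells arrest and that the drug lowers phospho-S6. If phospho-S6 stays high, I'll sort out the dosing and repeat.
6. I'll repeat with independent inductions and treat each induction as one replicate, reporting the difference in BrdU-positive fraction with its confidence interval.

If BrdU incorporation stays as low as in the induced vehicle wells while phospho-S6 is suppressed, I can conclude that the cells still arrest under this treatment. A cytokine pilot, siRNA arms and Torin1 would not change that conclusion, so I'll go ahead with the four conditions.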